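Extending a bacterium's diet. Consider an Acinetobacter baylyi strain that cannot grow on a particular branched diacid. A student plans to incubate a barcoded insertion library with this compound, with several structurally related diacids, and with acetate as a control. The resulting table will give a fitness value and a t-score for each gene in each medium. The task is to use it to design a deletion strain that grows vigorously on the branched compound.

Fitness values come from changes in each mutant's share of a population. Where most members cannot divide, modest growth can produce an enormous value. Each mutant also normally carries just one insertion, so the table contains no test of combinations.

The leading gene must therefore be checked by growing an in-frame deletion beside the wild type, in replicate, on the target as sole carbon source. Poor growth is no reason to abandon it yet. In Ralstonia on glutarate, the leading deletion grows robustly once a weakly enriched repressor is also removed, although removing that repressor alone gives no growth. Other organisms and substrates need their own check.

To find a partner, list regulators with any positive target score. Fitness above 1 with t above 4 on at least one test diacid is a workable filter. Favor strong enrichment on a related diacid but not acetate, supported by adjacent catabolic genes or the targets of homologs.

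Keep the single deletion if it grows adequately. If it does not, compare the double with both singles and the wild type for lag, rate and final density, including on the related diacids, and choose from those curves.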